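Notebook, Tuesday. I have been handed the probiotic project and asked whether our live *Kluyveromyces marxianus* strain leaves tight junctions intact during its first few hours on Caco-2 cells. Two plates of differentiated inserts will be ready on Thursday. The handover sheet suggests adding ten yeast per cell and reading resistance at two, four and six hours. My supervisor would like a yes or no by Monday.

I must make dye leakage the deciding measurement. Live yeast inflate resistance for about six hours, possibly just by accumulating, so I could see reassuring numbers over opening junctions.

I'll add 1 mg/mL Lucifer Yellow apically with the yeast, then read basal fluorescence (excitation 425 nm, emission 540 nm) at zero and hourly for at least seven hours, since an early null is inconclusive. My score is 100 times the treated fluorescence increase divided by the untreated increase. Anything reliably over 100 means leakage, which I'll blame on junctions only if a cell-death assay shows intact cells.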